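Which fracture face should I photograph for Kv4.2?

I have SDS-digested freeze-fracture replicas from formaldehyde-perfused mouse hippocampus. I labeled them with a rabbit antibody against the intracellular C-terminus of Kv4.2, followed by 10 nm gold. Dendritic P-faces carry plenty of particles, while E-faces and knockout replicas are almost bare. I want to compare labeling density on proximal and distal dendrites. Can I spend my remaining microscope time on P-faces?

Best answer: Yes. Choosing a face needs extra thought when you are relying on an extracellular immunogen to predict it. K57/1, for example, was raised against an outer loop of Kv4.2 but labels the P-face in aldehyde-fixed rodent brain. Your antibody targets the intracellular C-terminus, which normally gives P-face labeling, and that is what you see. Go ahead as usual. Divide the particle count by the sampled P-face area for each dendrite, subtract the corresponding knockout density, and compare proximal with distal values within each animal.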